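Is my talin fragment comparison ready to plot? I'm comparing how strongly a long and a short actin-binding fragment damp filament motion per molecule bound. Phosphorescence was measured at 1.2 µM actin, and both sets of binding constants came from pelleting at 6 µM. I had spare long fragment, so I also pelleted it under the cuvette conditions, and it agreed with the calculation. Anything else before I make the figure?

Your check covered only the long fragment. Apparent Kd and Bmax can transfer for one construct yet fail for its relative. If the short one binds half what you calculate, its effect per molecule comes out halved. Correcting depletion won't fix that, since neglecting it underpredicts binding.

Pellet the short fragment at 1.2 µM actin too, at every titration point, with the cuvette's label, phalloidin, buffer and temperature. Increase the volume fivefold. Plot both responses against measured occupancy. Such failures are little studied, so yours may agree, but only measuring will tell.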